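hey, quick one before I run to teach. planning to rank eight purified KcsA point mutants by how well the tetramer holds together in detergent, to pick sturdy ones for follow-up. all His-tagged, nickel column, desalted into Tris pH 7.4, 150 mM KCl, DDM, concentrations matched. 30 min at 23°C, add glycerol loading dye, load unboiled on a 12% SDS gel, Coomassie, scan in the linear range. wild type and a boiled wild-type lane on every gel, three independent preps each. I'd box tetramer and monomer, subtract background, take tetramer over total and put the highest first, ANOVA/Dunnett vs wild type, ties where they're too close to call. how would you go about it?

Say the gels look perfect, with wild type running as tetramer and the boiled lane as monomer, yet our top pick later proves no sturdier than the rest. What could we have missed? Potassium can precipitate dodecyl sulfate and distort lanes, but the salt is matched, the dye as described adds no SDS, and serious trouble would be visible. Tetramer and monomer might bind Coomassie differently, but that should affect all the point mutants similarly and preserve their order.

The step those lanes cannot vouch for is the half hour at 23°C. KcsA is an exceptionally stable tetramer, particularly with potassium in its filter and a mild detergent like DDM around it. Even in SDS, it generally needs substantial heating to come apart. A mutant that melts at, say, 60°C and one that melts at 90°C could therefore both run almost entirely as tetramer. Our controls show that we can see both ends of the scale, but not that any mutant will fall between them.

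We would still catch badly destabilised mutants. Is that enough for our decision? We need sturdy candidates for follow-up, and mutants that tie with so stable a wild type qualify. Heating could separate them later if we ever needed a finer order.

The more damaging error would be a ranking that ran backwards. That can happen when surviving oligomer is taken to mean function, yet the healthy protein mostly dissociates and a distorted form persists. Human G6PD can behave this way, although findings are mixed between labs, so it is worth checking what wild type does on one's own gels. Here we are ranking the physical stability of KcsA, whose properly folded tetramer is what resists SDS, and our two wild-type lanes supply that check each time. With buffer and concentration matched, a reproducible loss of tetramer is a fair sign of a weaker assembly.

Let's go ahead as planned, putting the highest tetramer fraction first across the three preps and taking the top group forward, ties included.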